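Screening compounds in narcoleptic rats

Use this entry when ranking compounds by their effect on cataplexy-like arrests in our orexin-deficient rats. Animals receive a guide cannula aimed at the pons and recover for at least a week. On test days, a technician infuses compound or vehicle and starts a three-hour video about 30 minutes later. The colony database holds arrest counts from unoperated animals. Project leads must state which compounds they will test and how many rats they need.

1. Budget for vehicle counts at 5% of the database value, and also check 2% and 10%. In narcoleptic mice, this procedure can almost erase arrests, so merely halving the baseline is far too optimistic. The mouse evidence is limited, and applying it to rats is an assumption.

2. Film pilot rats before implantation, after healing and after vehicle. This distinguishes the implant's contribution from the infusion's and gives you a measured rate to use instead.

3. Calculate the crossover size as n = 7.85 × [1/m + 1/(Rm)] / (ln R)², with m the total expected vehicle count per rat and R the rate ratio. This targets 80% power at two-sided 5% significance. Confirm by negative binomial simulation, because variable sessions raise the requirement.

4. Postpone suspected suppressors while vehicle counts remain near zero. At m = 0.4, detecting a fourfold rise takes about 13 rats, whereas detecting a halving takes about 123.

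5. Compare compound with vehicle in the same rats, and list preoperative counts alongside. An apparent stimulant may partly be undoing the procedure's suppression.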